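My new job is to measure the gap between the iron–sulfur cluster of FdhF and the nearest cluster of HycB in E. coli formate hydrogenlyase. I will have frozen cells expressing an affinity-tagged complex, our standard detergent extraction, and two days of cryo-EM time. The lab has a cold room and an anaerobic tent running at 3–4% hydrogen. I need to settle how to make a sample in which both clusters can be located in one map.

Most people would head for the tent, since this enzyme is oxygen-sensitive. That gives high hydrogen uptake and essentially no FdhF, leaving me with one end of my distance missing. Air purification keeps FdhF on some of the complexes.

Why the difference? The leading explanation is that the complex binds FdhF more weakly once reduced, while less likely ones are that some other aspect of tent handling releases it or that oxidation in air artificially secures it. That last one bears on my number, so I will label it as a distance in the air-exposed complex.

I should expect about a twentieth of the uptake activity, an impaired [NiFe] site and proximal cluster, and more particles without HycC and HycD. Any active-site work will need a separate anaerobic batch.

Activity cannot tell me whether FdhF is aboard. I will take the earlier main gel-filtration peak, check for a co-eluting 80 kDa band, and confirm it by mass spectrometry. This preparation goes in the cold room, in air.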